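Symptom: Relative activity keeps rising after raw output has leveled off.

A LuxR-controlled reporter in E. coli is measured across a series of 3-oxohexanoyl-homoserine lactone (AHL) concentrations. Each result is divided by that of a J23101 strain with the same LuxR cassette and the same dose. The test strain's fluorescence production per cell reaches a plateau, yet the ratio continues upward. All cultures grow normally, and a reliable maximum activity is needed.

Likely cause: The denominator is shrinking. LuxR combined with AHL can repress J23101 without slowing growth. Losses can begin around 10 nM and may approach four fifths near 20 μM. Because the effect is promoter-specific, identical treatment does not cancel it.

Remedy: Normalize to a reference that never has both components.

1. Grow the matched J23101 strain with solvent alone. If AHL cannot be excluded, use a reference without LuxR and measure the cassette's burden separately.
2. Subtract backgrounds from fluorescence F and optical density OD, and average S = (dF/dt)/OD during exponential growth.
3. Divide the test strain's S at every dose by this single reference value to obtain Relative Promoter Units.
4. Record the reference's LuxR and AHL status.

Confirmation: Test J23101 with neither component, each alone, and both. A decline only with both, while PlacIQ stays level, indicates specific repression. If PlacIQ also declines, investigate a global effect. The repression has not been widely characterized, so measure it in your strain and do not use the rough size above as a correction.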